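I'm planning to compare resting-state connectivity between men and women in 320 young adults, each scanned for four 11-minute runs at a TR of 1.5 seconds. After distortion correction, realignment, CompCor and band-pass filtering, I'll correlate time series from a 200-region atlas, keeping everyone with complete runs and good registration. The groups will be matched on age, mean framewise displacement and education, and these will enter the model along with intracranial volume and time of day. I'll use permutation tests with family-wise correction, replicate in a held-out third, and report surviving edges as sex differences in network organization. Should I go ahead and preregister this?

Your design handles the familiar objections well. The motion control, however, establishes only that average displacement is similar. Could two groups share that average and still move differently enough to affect correlations? They could, because a mean ignores both how unevenly movement is distributed and when it happens. Brief spikes can dominate a correlation, while slowly varying motion falls within the band you keep. CompCor may not clear either completely, and a consistent sex difference in them would recur in the replication sample. Nothing here tells us how large such a bias would be, or which group it would favor.

Go ahead once the registration covers the whole trace. Extract measures of magnitude, skew, peak size, fast versus slow variance and temporal persistence, and average each over the four runs. Compare men and women on them, then standardize them and covary their leading principal components. Check with permutations that the features no longer explain the remaining connectivity, and add components if they do. Present the contrast with and without this adjustment, and base your claims on replicated edges that survive it.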